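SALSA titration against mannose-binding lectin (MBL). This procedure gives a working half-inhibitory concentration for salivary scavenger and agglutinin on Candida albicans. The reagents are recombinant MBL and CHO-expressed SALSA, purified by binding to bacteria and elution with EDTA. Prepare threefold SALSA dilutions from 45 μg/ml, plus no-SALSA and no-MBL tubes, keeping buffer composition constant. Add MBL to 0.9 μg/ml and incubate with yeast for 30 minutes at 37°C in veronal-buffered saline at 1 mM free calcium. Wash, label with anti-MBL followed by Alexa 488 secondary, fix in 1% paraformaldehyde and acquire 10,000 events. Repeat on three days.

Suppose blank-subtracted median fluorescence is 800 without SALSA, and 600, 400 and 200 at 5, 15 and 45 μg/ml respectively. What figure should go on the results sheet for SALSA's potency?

Your signal falls to 75%, 50% and 25% of the uninhibited value, so the midpoint is bracketed by measurements on both sides. The main chemical concern is EDTA carried over from the SALSA elution, because MBL needs calcium to bind yeast mannan, and a chelator would mimic dose-dependent inhibition. It would have to remove most of the available calcium, though, and your buffer is constant across tubes with 1 mM free calcium, so that explanation does not hold here.

Agglutination could also distort fluorescence per event. However, clumps would generally be brighter than single yeast, which would oppose the decline you see, and they would need to make up a substantial share of events to move the median much. Your existing scatter plots will show whether that happened, but nothing in these numbers suggests it.

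Record a working IC50 of about 15 μg/ml SALSA for inhibition of MBL binding to C. albicans, where fluorescence falls from 800 to 400. State the conditions alongside it: 0.9 μg/ml MBL, 1 mM free calcium and 30 minutes at 37°C, together with the yeast density. The figure is specific to this assay and is not a binding constant.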